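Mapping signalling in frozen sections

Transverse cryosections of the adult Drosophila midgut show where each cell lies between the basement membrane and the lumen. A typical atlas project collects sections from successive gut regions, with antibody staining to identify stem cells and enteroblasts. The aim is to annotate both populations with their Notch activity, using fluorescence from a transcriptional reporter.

Cut the sections from E(spl)mβ-lacZ flies. This reporter generally captures the modest Notch activity of stem cells together with the far greater enteroblast response. The conventional Su(H)GBE-lacZ shows only the latter, so the atlas would mislabel stem cells as inactive. Assign progenitor identity by Delta staining, and record each cell's mean fluorescence less the median of equivalent cells in reporter-free sections. Accept weak staining as Notch activity only if Notch RNAi induced in adults removes it. Because the underlying evidence is qualitative, first verify on pilot sections that the faint signal survives processing.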